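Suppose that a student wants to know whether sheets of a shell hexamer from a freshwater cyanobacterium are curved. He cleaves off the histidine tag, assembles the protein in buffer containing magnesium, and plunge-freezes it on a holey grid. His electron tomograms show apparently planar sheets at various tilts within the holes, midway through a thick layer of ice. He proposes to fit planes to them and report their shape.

His analysis is appropriate. Tag removal becomes a concern when sheets are imaged on mica, where binding untagged protein with magnesium can flatten them and a flexible cationic tag may preserve bending. These sheets were frozen in suspension, away from any surface, so no support was holding them flat and no tether is needed. He should trace each sheet, fit a plane and inspect the residuals for systematic bowing. If none exceeds the tracing uncertainty, he can report that the sheets are flat in that buffer, to the resolution of his tomograms.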